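The yeast promoter GALL keeps only one of a pair of binding sites needed for full repression. That is probably why, although weak when induced by galactose, it leaks more than full-length GAL1 while cells wait in raffinose.

Likewise, a mutation meant to hold open the slow gate of the CLC-0 chloride channel, Y512A, still lets it shut frequently. Counting those closures as fast gating lowers the apparent opening rate, however long one records. Both systems retain an activity presumed gone.

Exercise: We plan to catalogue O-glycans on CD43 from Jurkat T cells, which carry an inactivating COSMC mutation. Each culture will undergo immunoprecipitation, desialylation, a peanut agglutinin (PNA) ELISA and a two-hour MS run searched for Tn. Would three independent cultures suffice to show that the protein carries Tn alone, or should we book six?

Solution: Every replicate assumes that a crippled process has stopped, and any remainder will bias them all alike. Just as the channel keeps its gate, these cells keep their core 1 synthase, C1GALT1, and lack only its working chaperone. Six Tn-only searches could agree on a false uniformity.

Engineered COSMC knockouts can contain minor core 1 that MS finds and PNA misses. Laboratories disagree, so treat it as a possibility to check in Jurkat.

Begin with three cultures, searching each for Hex1HexNAc1 (+365.1322 Da) as well as HexNAc (+203.0794 Da). Spend the spare instrument time confirming candidates through the m/z 366.140 ion and electron-transfer fragmentation. If you need CD43 free of core 1, knock out C1GALT1 and verify the product.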